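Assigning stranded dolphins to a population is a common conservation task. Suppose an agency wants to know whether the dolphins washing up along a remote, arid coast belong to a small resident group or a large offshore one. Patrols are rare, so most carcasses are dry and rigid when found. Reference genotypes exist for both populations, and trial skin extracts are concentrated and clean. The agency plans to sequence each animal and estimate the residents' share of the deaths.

The estimate depends on recovering usable genotypes. Badly fragmented DNA can produce failed libraries or sparse data, leaving animals unassigned. If the driest carcasses come mainly from one population's range, losing them also biases the estimated share.

Concentrated skin extracts offer little reassurance, because concentration is almost unrelated to integrity. In mummified dolphins, frozen muscle can retain longer DNA despite yielding less. The likely reason is that skin bears the sunlight and weather, while the tissue beneath is shielded as it dries.

Sampling begins by grading each carcass as just dead (1), fresh (2), moderately decomposed (3), in advanced decomposition (4) or mummified (5). At stages 1 to 3, skin serves well, either frozen or in 96% ethanol. At stage 4, all tissues are likely to need libraries designed for degraded DNA.

At stage 5, which describes most of these animals, remove deep muscle from below and behind the dorsal fin, bag it, and freeze it at −20 °C without ethanol. Collect enough for repeated extractions, a reasonable though untested remedy for its small and variable yield. Keep skin as well, using ethanol for any taken at stages 4 and 5.

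Digest muscle for about 1.5 hours and skin overnight. Examine every extract by electrophoresis, and treat the provider's integrity, quantity and purity requirements as three separate tests. Absorbance ratios should not condemn an extract below about 20 ng/µL. Even good muscle may miss the standard whole-genome threshold, so select the library type to suit the fragments. Use shallow sequencing to measure the dolphin fraction, since long DNA may be microbial. Then genotype and assign the animals, reporting how many remained unassigned.

The muscle advantage has a narrow evidence base, is not found by all laboratories, and concerns integrity rather than proven sequencing success. Verify it on paired tissues from a few local carcasses before committing the budget.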